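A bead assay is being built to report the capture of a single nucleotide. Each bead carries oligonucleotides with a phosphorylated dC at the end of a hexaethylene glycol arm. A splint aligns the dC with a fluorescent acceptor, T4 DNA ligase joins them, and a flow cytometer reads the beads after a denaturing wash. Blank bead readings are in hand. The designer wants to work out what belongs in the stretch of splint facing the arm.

Put two thymidines there. Signal requires the arm to bridge the unpaired bases, and a coiled arm typically spans 0.79 × 24.5 Å, or about 19 Å. With n stacked bases and m = n + 1, helical rise contributes 3.3m and twist contributes a perpendicular chord, giving d = √[(3.3m)² + (20 sin(17.3° × m))²] Å. Two bases give 18.6 Å, while six give about 29 Å and must loop out. Adenines mimic a helix but apparently resist looping, so expect six to ligate some fortyfold worse than six thymidines. This geometry is approximate, so check neighboring lengths on your beads.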